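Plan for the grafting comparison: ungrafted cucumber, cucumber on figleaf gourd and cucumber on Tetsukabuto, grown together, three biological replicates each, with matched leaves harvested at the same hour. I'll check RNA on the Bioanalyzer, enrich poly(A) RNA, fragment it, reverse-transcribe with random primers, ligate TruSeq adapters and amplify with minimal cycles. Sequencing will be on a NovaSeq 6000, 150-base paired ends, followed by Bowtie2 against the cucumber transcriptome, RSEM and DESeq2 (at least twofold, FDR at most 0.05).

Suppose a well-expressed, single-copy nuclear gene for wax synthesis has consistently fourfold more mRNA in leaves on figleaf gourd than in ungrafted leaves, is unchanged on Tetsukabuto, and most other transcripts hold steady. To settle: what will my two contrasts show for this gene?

Your library steps each do a little more than their intended job. Oligo(dT) capture favours 3′ ends when RNA is degraded, fragmentation and bead cleanups select by length, random priming and ligation have sequence preferences, and PCR disfavours extreme GC content. However, you are comparing the same cucumber transcript in every sample, so these biases largely cancel. To pull fourfold below your cutoff, they would have to differ more than twofold between graft groups. That is unlikely with matched leaves, checked RNA and minimal amplification.

Mapping and counting could matter if reads were shared among close paralogues, or if the whole transcriptome shifted. A well-expressed, single-copy gene gives RSEM little ambiguity, and a mostly steady background suits DESeq2's normalisation. Your 150-base reads may run into adapters on short inserts, so trim them and use RSEM-compatible Bowtie2 settings, though any losses should be similar across groups.

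The graft itself can also deliver some Cucurbita RNA to the scion. To distort this result, it would have to rival an abundant native transcript and align despite sequence divergence. Mobile RNA is generally a trace component of leaf RNA, so it should be negligible.

You should see the gene called upregulated on figleaf gourd versus ungrafted cucumber, with a log2 fold change near 2 and, given consistent replicates, an FDR below 0.05. For Tetsukabuto versus ungrafted cucumber, the log2 fold change should be near zero and the gene should not be called differentially expressed.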